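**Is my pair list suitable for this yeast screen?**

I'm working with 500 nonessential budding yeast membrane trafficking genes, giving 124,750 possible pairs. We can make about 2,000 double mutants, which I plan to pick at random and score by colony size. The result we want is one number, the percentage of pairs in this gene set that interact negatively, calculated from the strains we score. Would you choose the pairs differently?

Most people would start with a simple random sample of pairs, and here that is right.

Scattering becomes questionable when you intend to impute the rest of a map with half or more unmeasured. In yeast data masked to that degree, crossing a random reference panel against every gene predicts the gaps better. Experience is mixed across labs, so someone with that goal should plan on a panel but first try both layouts on a similar dense map.

Your percentage comes entirely from measured scores. Nothing is being imputed, so the issue doesn't arise, however many pairs you leave out. Concentrating your crosses on a few panel genes would actually make the estimate depend heavily on whether those genes happen to have many interactions.

Here is how to proceed.

1. List each unordered pair once, and draw 2,000 with equal probability, without replacement. Don't add favorite pairs to the sample.
2. Define a negative interaction before seeing the data. A common score is double-mutant fitness minus the product of the two single-mutant fitnesses, with fixed cutoffs for size and significance.
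3. Grow replicates alongside single-mutant controls, and correct for plate and position effects.
4. Follow up crosses that yield no colonies. Synthetic lethality counts as a negative interaction, whereas a pinning failure needs repeating. Check closely linked pairs too, since poor recovery can mimic sickness.
5. Calculate p = k/n, where k is the number of negative pairs and n is the number successfully scored. Report any exclusions.
6. Give an approximate 95% interval as p ± 1.96 × √[p(1 − p)/n], or use a Wilson interval if negatives are very few.

With 2,000 scored pairs, your sampling margin will be about two percentage points at worst. Go ahead with the random list.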